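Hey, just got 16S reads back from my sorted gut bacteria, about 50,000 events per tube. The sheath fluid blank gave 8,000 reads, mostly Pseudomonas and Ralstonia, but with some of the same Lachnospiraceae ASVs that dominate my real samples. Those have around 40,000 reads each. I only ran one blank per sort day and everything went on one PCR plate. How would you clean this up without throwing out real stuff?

Remove the Pseudomonas and Ralstonia ASVs, which are typical fluidics or reagent contaminants, and keep the Lachnospiraceae. Those probably reached the blank through well-to-well leakage or sorter carryover.

- Decide ASV by ASV, flagging those proportionally more abundant in blanks than samples. Don't subtract counts, since 8,000 reads doesn't measure contaminant mass.
- With several blanks, pool them for decontam's prevalence test (try threshold 0.5) and review its calls manually. With two or three, rely on inspection.
- Check the plate map and sort order. Resemblance to neighboring wells suggests leakage, while resemblance to the preceding tube suggests carryover.
- Repeat your analysis with and without filtering, and flag samples dominated by contaminants.

Next time, add extraction and PCR blanks, and sequence the unsorted input to confirm which ASVs belong.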